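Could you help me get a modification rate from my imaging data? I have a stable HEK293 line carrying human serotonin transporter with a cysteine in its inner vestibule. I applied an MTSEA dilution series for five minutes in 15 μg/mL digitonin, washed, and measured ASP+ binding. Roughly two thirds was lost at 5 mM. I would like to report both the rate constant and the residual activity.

I would first test whether digitonin is limiting, since incomplete permeabilization can distort both numbers even at 5 mM MTSEA.

Repeat your series with 0, 15, 25, 35 and 50 μg/mL digitonin, each normalized to its own MTSEA-free control. Find the lowest dose after which the curves stop deepening or shifting, and confirm that fluoxetine-sensitive membrane fluorescence survives in that control.

From that curve, calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Report residual activity only if it persists as both detergent and reagent increase.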